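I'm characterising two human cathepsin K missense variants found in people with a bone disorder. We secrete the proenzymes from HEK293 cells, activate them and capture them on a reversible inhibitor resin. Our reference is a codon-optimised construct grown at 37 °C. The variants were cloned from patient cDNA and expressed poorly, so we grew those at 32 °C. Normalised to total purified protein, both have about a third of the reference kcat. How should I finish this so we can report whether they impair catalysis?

The usual approach is to get each protein expressed however you can and let affinity capture even out the quality. Its flaw is that a molecule can bind an inhibitor without being fully active. When folding is difficult, coding sequence and culture temperature alone may produce a severalfold gap in apparent kcat, enough to account for yours.

Start with the DNA, because nothing later substitutes for a matched comparison. Take one reference cDNA and make each patient substitution in it, with no other coding differences.

Next, purify that reference from cultures held at 32 and 37 °C. Let specific activity decide between them, regardless of yield. Use the chosen temperature for all three proteins, along with identical cells, transfection, activation and chromatography. If a variant is scarce, add flasks.

Repeat production from independent transfections, ideally three or more, and compare the deficit with their scatter. A beautifully fitted curve can come from a poor batch.

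Titrate every batch with E-64. Report both kcat = Vmax/[active sites] and the active fraction, [active sites]/[total enzyme]. This helps distinguish fewer working molecules from slower ones.

Should high peptide concentrations depress the rate, use v = Vmax/(1 + Km/[S] + [S]/Ki). A Km close to Ki, or to the most substrate you tested, makes kcat and Km hard to separate, so base your interpretation mainly on kcat/Km.

Finally, produce reference and variants together at the temperature you rejected. A deficit that persists supports a catalytic defect, whereas one that vanishes should be described as dependent on conditions.

If you must report sooner, give apparent constants and explain that genotype is confounded with construct and temperature. The basis for this concern is slim, comes from another protease in bacteria, and does not prove misfolding. Comparing your old reference with the remade ones will show how sensitive cathepsin K is.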